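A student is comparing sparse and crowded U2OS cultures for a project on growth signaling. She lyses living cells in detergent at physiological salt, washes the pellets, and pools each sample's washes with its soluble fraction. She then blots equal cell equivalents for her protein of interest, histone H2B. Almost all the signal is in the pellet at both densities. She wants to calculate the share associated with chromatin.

Let B be bound protein, F free protein, and r the proportion of B surviving extraction. The pellet gives P = rB and the supernatant gives S = F + (1 − r)B. Therefore P/(P + S) equals r times the true bound share.

For loosely attached YAP1, r can fall, by amounts that differ between labs. Its fractions need checking against imaging, with DSP crosslinking for mismatches or harsh washes.

Nucleosomal H2B withstands this extraction, so r is approximately one. She should report P/(P + S) directly, after checking that detection is linear.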